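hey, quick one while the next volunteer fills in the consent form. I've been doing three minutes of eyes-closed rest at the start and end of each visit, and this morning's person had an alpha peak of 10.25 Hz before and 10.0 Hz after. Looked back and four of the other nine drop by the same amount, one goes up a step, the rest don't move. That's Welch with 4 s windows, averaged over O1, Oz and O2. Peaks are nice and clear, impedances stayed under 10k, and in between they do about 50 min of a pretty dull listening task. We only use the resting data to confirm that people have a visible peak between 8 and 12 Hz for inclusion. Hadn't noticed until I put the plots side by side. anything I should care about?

No, that all looks normal, so carry on with your volunteer. With 4 s windows your frequency bins are 0.25 Hz apart, so 10.25 to 10.0 Hz is a single step, the smallest change you can see. A peak sitting between two bins can flip from one to the other with hardly any real movement.

Five down, one up and four unchanged is too little to establish a trend, though a slight slowing wouldn't be surprising. Alpha frequency often dips as people get less alert, and 50 minutes of dull listening could easily do that. Your average change is only a 0.1 Hz drop, and nothing you describe suggests a recording problem.

For inclusion, you only need a visible peak between 8 and 12 Hz, and this morning's person passes comfortably both times. A step would only matter for someone right at the boundary. If your protocol doesn't already say which recording counts, note that it's the first, since the task can't have affected that one. There's no need to change the settings or reanalyze anyone.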